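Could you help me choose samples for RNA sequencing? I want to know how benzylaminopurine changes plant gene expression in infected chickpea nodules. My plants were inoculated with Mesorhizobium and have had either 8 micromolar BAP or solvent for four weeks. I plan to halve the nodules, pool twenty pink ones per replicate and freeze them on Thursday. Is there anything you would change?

Confirm infection before pooling. BAP can give chickpea pseudonodules that mature with pink centres and peripheral vascular bundles but no rhizobia, so your expression differences could simply reflect uninfected tissue.

In both treatments, freeze half of each structure individually. Section its matching half and stain with 0.05% toluidine blue at pH 4.4. Pool only those whose central tissue has large cells with dark purple contents, ignoring stained walls. Use solvent-treated nodules as positive references and uninoculated BAP-treated plants as negatives. Evidence for pink pseudonodules is limited, and those negatives will show whether your cultivar makes them.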